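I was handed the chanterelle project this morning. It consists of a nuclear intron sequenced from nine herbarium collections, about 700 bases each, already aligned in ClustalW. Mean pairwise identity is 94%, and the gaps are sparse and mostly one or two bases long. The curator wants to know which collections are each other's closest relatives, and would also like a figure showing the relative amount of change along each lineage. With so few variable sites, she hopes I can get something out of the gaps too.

My first impulse is to fit an indel model, since sequences this close ought to align well. But ClustalW tends to compress columns, replacing gaps with mismatches between unrelated bases. The model takes each column as homologous, with at most one insertion, so it will give merged columns false histories. At this identity, that can erase its whole topological gain and leave it a few percent behind. The tidy summary statistics tell me little, because these errors barely move identity or gap content.

So I have two decisions. For the relationships, I will default to gaps as missing, expecting only a small edge. The likely exception is when substitutions are very scarce and gaps about as common, around 2% each, and that does not describe these data. For relative branch lengths, the indel model may still cut the error by about a tenth, so it remains my candidate for the figure.

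That guidance rests on small simulated trees, one aligner and one single-residue model, so I will check it:

1. I will tabulate gap lengths. A long gap gets counted as many events, and even a predominance of three-base gaps could spoil both benefits.
2. I will simulate nine-taxon, 700-base families on known trees, saving the true alignments.
3. I will strip the gaps and realign with our ClustalW settings, tuning the simulation until the realigned identity and gap content match ours.
4. I will run both treatments on both versions and count correct topologies.
5. From the success rates, I will calculate 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees for an interval.
6. I will separately compare branch score distances, after scaling the true and inferred trees to a mean branch length of one.

The realigned results decide, since our data went through the aligner. If the margin is only a few percent, I will tell the curator that it says little about which tree is right for this particular intron.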